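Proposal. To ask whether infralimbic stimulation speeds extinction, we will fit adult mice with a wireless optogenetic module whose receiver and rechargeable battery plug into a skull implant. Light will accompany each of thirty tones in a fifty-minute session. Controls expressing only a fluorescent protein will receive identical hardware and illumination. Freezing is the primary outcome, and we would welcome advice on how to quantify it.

Review. Readers will ask about tissue heating, but the illuminated controls account for that.

Less obviously, the outcome is immobility, and the treatment arrives in a package that the subject has to carry. When apparatus encourages something that resembles the outcome, giving it to both groups does not restore the distinction. It can leave both measurements uninterpretable.

Wireless recording headstages can lead even adult male mice to rest the device on the floor or wall, with the nose lowered or the head tipped, probably to take off the weight. A mouse in that position may be resting or freezing. The evidence is limited and your module may behave differently, but if it has this effect, both groups could seem to go on freezing, concealing faster extinction. Excluding the bouts would discard real freezing, and trained raters would face the same uncertainty as a program.

Please therefore establish scorability before choosing a scoring method. Weigh the module with its battery, connector and cement, and select the lightest, lowest, best-centered arrangement. Film habituated, unconditioned mice for fifty minutes with and without it, from the side as well as above. If propping appears, or immobility rises by more than it varies between days, reduce or support the load and repeat.

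Once posture is normal, calibrate a motion threshold, and check after conditioning that immobility is low at baseline and rises with the tone. Report doubtful time separately, and analyze it both ways. If it remains common, do not report freezing from these mice. Since a cohort without hardware cannot be stimulated, your fallback is a separate cohort with light fiber implants and a supported patch cord, piloted in the same way.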